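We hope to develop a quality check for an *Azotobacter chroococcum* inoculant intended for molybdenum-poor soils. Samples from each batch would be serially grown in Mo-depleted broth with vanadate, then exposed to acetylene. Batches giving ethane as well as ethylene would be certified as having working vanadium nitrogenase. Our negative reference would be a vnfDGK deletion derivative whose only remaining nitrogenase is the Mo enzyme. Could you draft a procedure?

Ethylene and ethane collect in the headspace from every enzyme that reduces acetylene, and the chromatograph cannot tell which protein made them. In *A. vinelandii* starved of Mo with vanadate, a mutant retaining only the Mo nitrogenase, NifDK, makes both gases about as fast as its parent. This is not established for your species, but if it applies, a batch with no vanadium nitrogenase could pass.

Test your reference against its parent before certifying anything. These conditions work for *A. vinelandii*, so confirm depletion and derepression in your cells.

1. Check the deletion by PCR. Probe derepressed cells for NifDK, VnfK and VnfG by immunoblot.
2. Make nitrogen-free broth with 1 µM vanadate and no molybdate. Pure reagents and acid-washed glass still leave a few nanomolar Mo, so scavenge it with Mo-starved wild-type cells for an hour. For ammonium broth, follow with 28 mM ammonium acetate and a second hour. Spin and filter into polypropylene.
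3. Run down stored Mo through at least three passages in depleted ammonium broth. Wash into depleted nitrogen-free broth at OD600 0.3 and derepress for 8 hours at 30°C. Measure cellular Mo by ICP-MS.
4. Set up the deciding comparison, which is reference and parent, each with and without 1 µM Mo. Add cell-free blanks and a ΔnifDK culture if you can obtain one.
5. Seal 5 mL of culture in a 26 mL vial with 1.5 mL acetylene, and shake for 30 minutes at 30°C.
6. Separate 500 µL of headspace on Porapak N (50–80 mesh) at 60°C. Before recording no ethane, show that you could detect it at about 0.6% of the parent's ethylene.

Adopt the reference if, when depleted, it stays at background while the parent is active. If it is active, reject it as a blank and do not certify batches on ethane alone.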